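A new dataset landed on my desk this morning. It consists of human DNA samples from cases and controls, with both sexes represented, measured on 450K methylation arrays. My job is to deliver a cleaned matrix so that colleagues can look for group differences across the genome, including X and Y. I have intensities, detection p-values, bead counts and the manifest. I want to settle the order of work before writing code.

Count every exclusion list's entries by chromosome before using it. That is my first job, because a polymorphism list can strip many autosomal probes while leaving X untouched. Chen 2013 does exactly this: its polymorphic list has no X or Y hits, yet its cross-reactive list has both. If I extrapolated from the whole array, I could believe that over a thousand X probes had gone while every variant-affected one remained.

So I'll intersect the IDs with the manifest and count each probe once. I'll read zero on X as a coverage gap. Anything from zero to nine on Y could be legitimate.

Next I need a recent annotation that passes this check, preferably looking at the extension site and the probe's last five bases. For minor allele frequencies exceeding 1%, I anticipate losing somewhere near 150–180 X probes. That won't tell me how many truly misbehave, since lists use different definitions. If our participants are poorly represented in variant databases, I'll also look through the fluorescence intensities for genetic artifacts.

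Cross-reactivity gets its own tally, which should come to about 800–1,300 on X and 115–175 on Y.

For Y detection and variability, I'll use only samples that carry a Y. The rest measure background and could make most good Y probes fail. I needn't split samples for bead counts or X detection, and my autosomal routine stays the same.

Should anyone want inactivation calls from promoters, I'll consider removing repeats, along with cancer-testis promoters, which are generally methylated on active and inactive copies alike. Hits in remaining repeats or the X-transposed region will need checking for unique alignment.

I'll hand over a table of losses by step and chromosome, after chasing any odd zero or near wipeout. It will give versions, thresholds and actual removals, and will label X as unfiltered for polymorphisms if the list used lacked it. EPIC data or a newer annotation would mean counting again.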